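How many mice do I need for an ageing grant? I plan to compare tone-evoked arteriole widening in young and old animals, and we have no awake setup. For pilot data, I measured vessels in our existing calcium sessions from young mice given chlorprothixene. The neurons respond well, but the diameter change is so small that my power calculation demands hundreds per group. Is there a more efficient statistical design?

**Accepted answer:** Redo the pilot before changing the statistics. Chlorprothixene can leave neurons looking fine in wide-field images while nearly shutting down arteriolar dilation, so your calculation probably rests on a suppressed response. Longer tones are unlikely to help.

Drop the sedative completely and use about 1% isoflurane. Expect dilation to arrive later but be as large or larger. Avoid exceeding roughly 1.5%, where blunting is reported. Not every lab sees the same thing, so confirm that young mice dilate well beyond no-sound fluctuations, then recalculate using the new mean and variance.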